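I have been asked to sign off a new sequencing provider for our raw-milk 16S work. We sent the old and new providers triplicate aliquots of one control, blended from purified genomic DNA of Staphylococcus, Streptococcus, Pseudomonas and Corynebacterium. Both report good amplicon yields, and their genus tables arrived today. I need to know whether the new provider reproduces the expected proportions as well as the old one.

Most people would simply compare both tables with the expected proportions, and that is right here. With intact milk bacteria, beating alone can understate Staphylococcus, Streptococcus and diversity despite good yields. There I would digest first with lysozyme plus mutanolysin, then proteinase K, for 30 minutes each, and choose beating intensity against a whole-cell mock. I would also check the benefit on split samples, since labs disagree. But this control began as purified DNA, so there were no walls to break. I will compare each provider's deviations, allowing for replicate scatter.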